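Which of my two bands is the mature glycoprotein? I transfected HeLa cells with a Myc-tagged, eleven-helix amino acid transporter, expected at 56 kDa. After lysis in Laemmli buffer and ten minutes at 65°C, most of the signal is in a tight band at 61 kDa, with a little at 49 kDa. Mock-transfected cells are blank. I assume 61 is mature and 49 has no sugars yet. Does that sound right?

Run a cold, mild-detergent extract that has never been heated beside your current lysate before naming either band.

To make it, freeze-thaw the cells with protease inhibitors and spin at 100,000 g for 30 minutes at 4°C. Rotate the pellet overnight at 4°C in buffered saline with inhibitors and 1% dodecyl maltoside. Spin again, add reducing SDS buffer to the supernatant, and leave it overnight at room temperature.

Multipass proteins often run small, so 49 kDa could already be the glycosylated monomer. They also aggregate in SDS, even at 65°C, and the product can be a dominant, tight band only about 25% higher. That would be missing from mock cells too.

If 61 fades and 49 strengthens with gentle handling, 61 is probably an aggregate. Check that it builds up when the mild extract sits at 37°C for 0 to 2.5 hours. If handling makes no difference, it may be a true modified form. Save Endo H and PNGase F for afterward, with a mock digest, because aggregates can carry sugars and shift as well.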